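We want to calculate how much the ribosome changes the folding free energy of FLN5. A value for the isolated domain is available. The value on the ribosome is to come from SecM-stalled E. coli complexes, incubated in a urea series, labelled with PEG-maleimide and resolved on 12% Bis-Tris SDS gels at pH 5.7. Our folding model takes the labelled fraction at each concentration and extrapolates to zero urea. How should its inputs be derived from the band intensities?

Place the boxes on the peptidyl-tRNA bands separately in every lane. The reason follows from how the signal is collected.

Let L and U be the background-corrected labelled and unlabelled signals. The model needs f = L/(L + U). Boxes capturing proportions a and b of those bands give aL/(aL + bU), which equals f only when a = b.

After intermediate urea, this peptidyl-tRNA migrates faster despite SDS. Fixed boxes can then clip the two bands unequally, bending the curve and biasing the extrapolated energy. Following the bands keeps a and b near one, and in practical experience the shift then leaves the measurement unharmed.

To identify the bands, digest a portion of each quenched sample with RNase A and run it alongside. Digested chains migrate uniformly, so the dip depends on tRNA and counts as neither unfolding nor protein cleavage. Calculate f from the undigested portion, where bound and released chains remain distinguishable.

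Digestion cannot certify intact ribosomes, which dissociate at high urea. Without separate evidence of integrity, fit only below about 3 M, then subtract the isolated domain's value.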